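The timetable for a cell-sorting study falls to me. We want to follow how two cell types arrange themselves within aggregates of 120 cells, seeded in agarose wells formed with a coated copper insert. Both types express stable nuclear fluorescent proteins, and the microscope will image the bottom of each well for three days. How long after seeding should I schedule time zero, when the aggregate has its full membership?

Dye dilution would normally be the concern in so long a recording, but these cells keep making their labels.

Choosing a delay assumes that arrival is merely a matter of time. Where the route crosses a surface roughened by unmolding, some travelers become wedged, sticky or not, and ordinary settling times no longer apply.

My movies could then begin with far fewer than 120 cells. I'd attribute the pattern to too large an aggregate, and might read a latecomer landing on the outside as a cell that had sorted there.

Demolded agarose can hold up some 10–50% of cells, coated insert or not, and around two-thirds of those remain after three days. Though the numbers are provisional, no convenient delay guarantees full membership, and 120 is only an upper limit.

I'll book a pilot first, counting about ten dispenses and imaging several wells per casting batch from rim to bottom over the first hour. If the walls clear, that sets time zero. If many cells linger, I'll switch to wells shaped by an air jet, where settling should take about five minutes, and confirm that their walls are empty before fixing the timetable.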